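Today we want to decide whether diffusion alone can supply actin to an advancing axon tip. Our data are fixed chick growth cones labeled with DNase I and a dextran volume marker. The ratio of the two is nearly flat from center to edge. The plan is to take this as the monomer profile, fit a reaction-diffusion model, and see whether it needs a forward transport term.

Before fitting, we must learn how much of that profile is soluble. Pointed ends and mitochondria both take up DNase I, and extra central staining could conceal a peripheral monomer peak. Diffusion would carry monomer away from such a peak, which changes our whole argument. Growth cones do seem to have more background centrally, although support comes from just one cell type.

So prepare two sister sets, about a dozen cones each, and repeat across cultures. Fix one directly. Permeabilize the other alive for 3–5 minutes, using 1% Triton X-100 in isosmotic stabilizing buffer with phalloidin and taxol at 10 µM each, then rinse and fix. Keep staining, imaging, and background subtraction the same.

In each region, f is the extracted set's mean DNase I signal over the directly fixed set's, without dextran normalization. Multiply your original ratio by (1 − f), and bootstrap both sets. If f were 0.25 peripherally and 0.5 centrally, a flat profile would become a 1.5-fold enrichment.

Fit both profiles, because this unvalidated correction assumes that all monomer leaves and other binding sites survive. Neither profile gives absolute concentration or tells you how much monomer can polymerize.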